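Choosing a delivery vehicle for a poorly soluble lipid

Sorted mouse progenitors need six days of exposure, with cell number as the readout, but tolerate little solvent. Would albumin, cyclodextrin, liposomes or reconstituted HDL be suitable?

I'd start with fatty acid-free albumin, which is cheap, well tolerated for six days and suits fatty acids, lysolipids and retinoids. The lipid's class could change that choice.

1. For albumin, dry the lipid into a thin film, add warm 10% BSA in PBS and mix at 37°C for about an hour. Aim for one to three lipid molecules per albumin and 0.1 to 0.5% BSA in culture. Long saturated fatty acids load better as warmed sodium salts.

2. Liposomes are better for phospholipids or very hydrophobic lipids that albumin won't hold. Try 5 to 10 mol% cargo in POPC, extruded at 100 nm, though uptake by progenitors can be modest.

3. Reconstituted HDL is worth the effort if those fail or you want lipoprotein receptor delivery. Empty DMPC/apoA-I disks can themselves raise the yield of mouse LSK cells in serum and SCF, which could pass for an effect of your lipid. This may differ in other media, so check empty disks against buffer, and judge your lipid against empty disks matched for phospholipid and apoA-I.

4. Cyclodextrin suits short sterol pulses. It is my last choice for six days because it extracts membrane cholesterol, especially in its methylated form.

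Before committing a full sort, run a six-day vehicle-only titration against untreated cells and choose the highest concentration that leaves growth and viability unchanged. Then test about five lipid doses at threefold steps, keeping total carrier constant and including both untreated and mock-loaded carrier wells. Triplicates of 500 to 1,000 cells in 200 µL are a reasonable start. Count live cells with beads on days three and six, so you can spot early toxicity or overgrowth.

Measure the lipid after sterile filtration, since much of it can stay on the filter or plastic. Prepare it in glass, protect it from light and air if it oxidizes, and replace half the medium on day three. Use one albumin lot throughout, and remember that any serum will compete for the lipid. If loading from a film is poor, add a concentrated ethanol stock to the stirred albumin, keeping ethanol in culture below 0.05%.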